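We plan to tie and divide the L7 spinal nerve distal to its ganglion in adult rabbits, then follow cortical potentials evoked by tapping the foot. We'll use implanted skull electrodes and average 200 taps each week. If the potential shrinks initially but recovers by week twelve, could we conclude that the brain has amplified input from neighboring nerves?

That inference needs an interrupted pathway to remain interrupted for three months. Damaged peripheral axons often grow back, restoring a signal without any compensation elsewhere. Should L7 reconnect with the foot, you could mistake nerve repair for central amplification.

In rats, a tied and cut L5 can send a barely visible strand around the ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. That is grounds for checking rabbits, although their timing may differ.

At the final session, inspect the ligature's underside microscopically. After your last cortical measurement, record from centrally cut filaments throughout the L7 dorsal root while stimulating the sciatic nerve and tapping the foot. No evoked activity in a viable root would support a spared route, though it wouldn't locate the amplification. If taps activate L7, report that regenerated fibers may contribute to the recovery.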